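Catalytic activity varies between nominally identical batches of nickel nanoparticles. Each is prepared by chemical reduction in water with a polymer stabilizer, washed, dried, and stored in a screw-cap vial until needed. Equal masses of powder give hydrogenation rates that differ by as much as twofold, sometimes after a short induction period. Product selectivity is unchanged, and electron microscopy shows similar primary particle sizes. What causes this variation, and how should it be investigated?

Variable surface oxidation during drying and storage is likeliest. The induction period fits oxide being reduced, and unchanged selectivity suggests fewer active sites of the same kind. Investigate in this order:

1. Repeat one batch three times to establish test scatter.
2. Prereduce good and poor batches under hydrogen, below the polymer's decomposition temperature, and test without air exposure. Converging rates implicate oxide. Mild reduction can be incomplete, so also compare fresh, never-dried material. If confirmed, store under deoxygenated solvent, remembering that reduced nickel can ignite in air.
3. Measure nickel by ICP and compare rates per gram of metal, since retained polymer, salts and water vary. Include boron if you used borohydride.
4. If differences remain, compare redispersion by DLS, and standardize washing and drying to limit aggregation and site blocking.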